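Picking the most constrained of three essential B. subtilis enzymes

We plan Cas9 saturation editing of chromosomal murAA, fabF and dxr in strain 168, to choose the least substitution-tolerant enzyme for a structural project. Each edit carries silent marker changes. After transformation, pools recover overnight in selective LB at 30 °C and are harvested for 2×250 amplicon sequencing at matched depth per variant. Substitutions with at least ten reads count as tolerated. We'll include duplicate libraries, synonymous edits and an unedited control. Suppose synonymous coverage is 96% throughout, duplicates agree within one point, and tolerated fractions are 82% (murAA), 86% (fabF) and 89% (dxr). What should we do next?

On those numbers murAA looks like the winner, but consider what a variant has to do to earn ten reads. It has to be present as amplifiable DNA after one night, which does not require the enzyme to work.

Several ordinary explanations are covered. Synonymous coverage of 96% throughout argues against unequal editing, and matched depth with close duplicates makes sampling noise an unlikely source of a seven-point spread. Sequencing errors could create false variants, but the silent markers and unedited control should deal with those. Rescue by the paralogue MurAB is also a poor explanation, since murAA is essential despite its presence.

What remains is persistence. A freshly edited cell inherits functional enzyme and may divide several times before running short. Even after it stops, its chromosome still amplifies. Antibiotic selection establishes that it received the construct, and a low read cutoff can pass a variant that has fallen far behind. Tolerance of 82 to 89% in three essential enzymes, including their buried cores, is suspiciously generous. Your controls show that harmless edits are detected, but none shows that lethal edits disappear.

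That could change the ranking itself. MurAA is actively degraded, and losing it blocks wall synthesis and promotes lysis, removing those genomes from the pellet. Cells short of FabF or Dxr may linger for different periods. The order could therefore reflect how quickly dead variants vanish, and duplicates would reproduce that bias faithfully.

I would hold off choosing and passage the pools for roughly another fifteen to twenty generations, sequencing the start, middle and end. Score each substitution by its change in frequency relative to synonymous edits. As the one safeguard, use stop codons, or catalytic-site substitutions if stops were omitted, to confirm that nulls drop out for each gene before comparing them. I think it very likely that the present fractions overstate tolerance. MurAA may still win, but these data would not establish it.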